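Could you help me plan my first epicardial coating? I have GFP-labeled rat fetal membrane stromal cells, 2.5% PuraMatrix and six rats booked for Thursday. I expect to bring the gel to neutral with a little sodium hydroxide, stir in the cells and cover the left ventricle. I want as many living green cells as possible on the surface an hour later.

Leave out the sodium hydroxide, since neutralizing with it increases death of these cells within ten minutes. They tolerate the acidic mixture for an hour, and it stays on the heart. Sonicated, centrifuged neutral gel spares cells but is nearly gone from a beating heart within an hour.

For each rat, combine 26 µL of sonicated acidic stock with 14 µL of 57% (w/v) sucrose. With the heart exposed, gently mix in a million cells in 40 µL Hanks' balanced salt solution. Apply this 0.8% gel dropwise straight away.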